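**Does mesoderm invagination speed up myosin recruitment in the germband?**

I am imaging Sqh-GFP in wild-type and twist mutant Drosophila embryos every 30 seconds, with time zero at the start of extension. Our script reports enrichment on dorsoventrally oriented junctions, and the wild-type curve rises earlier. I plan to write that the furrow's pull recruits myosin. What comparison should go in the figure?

**Best answer:** Show unprojected amplitude and its slope over time. The furrow rotates enriched junctions dorsoventrally, which alone could advance your curve. Being 30° off axis halves a projected score.

For individual cells, fit I = m + a·cos2θ + b·sin2θ, measuring junction angles from anteroposterior. Compute A = √(a² + b²) before pooling, then compare A and dA/dt with embryos as replicates. Give alignment, |½·atan2(−b, −a)|, another panel. Labs disagree about mechanical recruitment, so see whether your lead survives in A, and show confidence intervals either way.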